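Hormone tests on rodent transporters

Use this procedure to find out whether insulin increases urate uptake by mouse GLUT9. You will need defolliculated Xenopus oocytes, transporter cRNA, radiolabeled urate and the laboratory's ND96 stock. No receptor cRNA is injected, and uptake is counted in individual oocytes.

1. After expression, divide one batch between ND96 and ND96 with NaCl replacing KCl. Insulin roughly triples human GLUT9a uptake without K⁺ but does nothing detectable in ND96. The mouse protein may differ.
2. Treat and assay in each, with and without 1 μM insulin. Subtract matching water-injected controls to remove background.
3. Record increments and ratios, since baselines can move.
4. Before accepting a negative, confirm linear, above-background uptake and that batch's human GLUT9a response without K⁺.
5. Report both buffers. Adopt the clearer one, keeping ND96 if stimulation is similar.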